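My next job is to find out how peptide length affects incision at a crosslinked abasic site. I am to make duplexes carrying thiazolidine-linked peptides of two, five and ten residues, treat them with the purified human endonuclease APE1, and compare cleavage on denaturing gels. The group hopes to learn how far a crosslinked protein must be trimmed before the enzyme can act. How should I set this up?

Most people would start with standard buffer and keep raising the enzyme. That would make even my dipeptide look resistant, because APE1 barely touches it at 10 mM MgCl2. Lowering the pH alone would not rescue it, as magnesium is the main barrier.

So I need two buffers at 30°C: 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2, and 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2. Both take 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. I must add up the EDTA from my stocks, since it could tie up much of that small magnesium supply. If the longer peptides behave like the dipeptide, the second buffer will reveal their incision too, and including it costs me little.

The adducts dislike heat. A workable preparation is ten minutes at 4°C, with 60 fmol of labelled strand and 200 fmol of complement for each 10 µl reaction. That gives 6 nM duplex, for which the dipeptide reaction tops out at 10–20 nM APE1. I will titrate each substrate, and do so again if I alter the DNA concentration. If a step after binding sets the pace, as seems likely, that would explain the ceiling. Once there, I will stop adding enzyme and collect samples between 5 and 40 minutes.

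On 20% urea-PAGE I will measure the remaining adduct, because any AP contaminant produces an identical 5′-labelled fragment. Each adduct must hold up without enzyme and with APE1 plus 10 mM EDTA. AP and lesion-free duplexes go alongside.

Next comes a 3′-labelled repeat to distinguish incision from exonuclease digestion and AP cleavage. I want a slower fragment that still bears peptide. Seeing only the AP-sized one would send me looking for reversal or contamination.

If we want to argue for repair in cells, I will first test physiological magnesium. For now, I will call a length resistant only in these buffers, and only if it survives excess enzyme and long incubation in both while the AP control is cut.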